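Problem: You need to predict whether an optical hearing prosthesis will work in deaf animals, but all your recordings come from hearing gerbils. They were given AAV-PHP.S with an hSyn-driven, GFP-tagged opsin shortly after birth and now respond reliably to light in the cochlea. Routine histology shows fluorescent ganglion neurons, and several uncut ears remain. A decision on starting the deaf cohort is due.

Possible complication: The responses may involve inner hair cells, which deafening removes. Most can carry opsin even with this neuronal promoter, and routine thin sections include too few to exclude it.

Remedy: Decalcify the spare ears and prepare approximately 220 µm slabs perpendicular to the modiolus, exposing hair cell rows with the neurons that contact them. Stain for GFP, calretinin and parvalbumin, and quantify labelling in both populations. If hair cells express opsin, test responses after kanamycin ablation before committing. Neurons probably supply most of the response, but support for this is limited.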